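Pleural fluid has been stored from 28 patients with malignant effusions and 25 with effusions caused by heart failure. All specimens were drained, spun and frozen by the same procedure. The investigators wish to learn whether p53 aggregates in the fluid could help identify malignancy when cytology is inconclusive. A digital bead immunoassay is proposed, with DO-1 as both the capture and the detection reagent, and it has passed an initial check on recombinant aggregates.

Counts arise whenever captured p53 presents a free detector epitope. With DO-1 in both roles, ordinary dimers and tetramers qualify, so benign effusions may score high. We will therefore also pair DO-1 beads with PAb240, which requires unfolded p53, and assay ten malignant and ten benign fluids both ways. The version that distinguishes them and puts benign fluids near background will be used, regardless of recombinant signal, which tends to favour DO-1. This pilot is essential because the rationale comes from plasma. PAb240 counts may also include unfolded monomers.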